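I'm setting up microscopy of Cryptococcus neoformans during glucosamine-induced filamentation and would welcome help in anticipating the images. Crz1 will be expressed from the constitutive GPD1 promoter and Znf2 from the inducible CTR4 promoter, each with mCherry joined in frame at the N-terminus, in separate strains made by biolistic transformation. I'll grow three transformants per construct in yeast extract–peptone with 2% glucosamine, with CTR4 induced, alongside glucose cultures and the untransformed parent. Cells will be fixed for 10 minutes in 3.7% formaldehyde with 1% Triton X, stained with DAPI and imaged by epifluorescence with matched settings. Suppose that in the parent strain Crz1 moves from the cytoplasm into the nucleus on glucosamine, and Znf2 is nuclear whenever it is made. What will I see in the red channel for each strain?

I first ask whether the fusions will behave like the native proteins. An N-terminal tag is a problem when it blocks a terminal targeting signal, but these are soluble transcription factors whose nuclear import should depend on internal sequences. Crz1 is controlled by calcineurin-dependent dephosphorylation, which should still operate with mCherry attached. The GPD1 promoter could make enough Crz1 to leave some in the wrong compartment, but it would have to overwhelm that regulation to hide the shift. Differences in brightness and nuclear contrast among biolistic transformants are more likely.

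I also consider fixing with Triton present, since detergent can release soluble protein before it is cross-linked. That could weaken the cytoplasmic signal and exaggerate nuclear enrichment. However, the formaldehyde acts at the same time, the cell wall slows the escape of large proteins, and mCherry generally survives brief fixation. I would expect modest dimming, and a quick look at live cells would show whether the distribution had changed.

In the mCherry–Crz1 strain, I expect diffuse cytoplasmic red fluorescence in glucose, without strong nuclear enrichment. In glucosamine, the signal should concentrate in a spot overlapping the DAPI-stained nucleus in many cells, with some cytoplasmic signal remaining. In the mCherry–Znf2 strain, I expect red nuclei in both glucose and glucosamine, provided CTR4 is induced by copper limitation in both. Its brightness will reflect induction, and any copper-repressed culture should show little or no signal. Induced Znf2 can itself drive filamentation, so that strain may form filaments with red nuclei even in glucose. The untransformed parent should show only faint autofluorescence, with no distinct nuclear signal.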